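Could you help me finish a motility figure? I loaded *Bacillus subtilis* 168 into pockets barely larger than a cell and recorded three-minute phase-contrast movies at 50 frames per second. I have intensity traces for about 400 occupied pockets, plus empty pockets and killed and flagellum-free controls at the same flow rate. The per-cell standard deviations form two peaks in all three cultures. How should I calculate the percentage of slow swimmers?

First find out whether individual cells stay in one peak. Confined swimmers can drop into long lulls and recover, so the lower peak can overcount slow cells in all three cultures alike.

Slide a 5-second window along each trace and calculate M = SD(window)/SD(empty pocket), including for controls. Pool the experimental values, weighting cells equally and excluding none for low motion. If there are two modes, fit two Gaussians and use their weighted crossing as the threshold. Otherwise, show the continuous distribution.

Inspect each cell's M trace, time its lulls, and calculate q, its share of windows below threshold. Try q above 0.9 for persistently slow, below 0.1 for persistently fast, and switching in between. These cutoffs are untested, so vary them and the window.

Your figure should show all three fractions and the movie length, with intervals from resampling cultures and cells. Note how many persistently slow cells resemble nonmotile controls, and list mean q separately as time spent slow.

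Finally, reanalyze shortened movies. If the persistently slow percentage is still dropping at three minutes, call it an upper bound and film longer.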